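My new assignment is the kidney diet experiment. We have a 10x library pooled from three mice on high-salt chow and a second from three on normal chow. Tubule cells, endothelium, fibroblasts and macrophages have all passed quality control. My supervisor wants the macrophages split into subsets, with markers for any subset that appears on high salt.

A rushed answer could announce a salt-induced subset that merely reflects library preparation. Cmss1 and Cdk8 look like respectable markers, yet both can be inflated across one whole library, so I am excluding them from PCA with Gm42418 and Malat1. To catch others, I'll first contrast the libraries within tubules, endothelium, fibroblasts and macrophages separately. Genes that more than double in all four, or fall by over half in all four, go too, unless they form a coherent program. I'll report only subsets that withstand this, as provisional until replicated.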